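USER II cuts nearly all of a free hairpin adapter in ligation buffer. Put into a real, heat-inactivated ligation, the same enzyme mix opens only about a tenth of the product, leaving little for a sequencing library. An inhibitor is probably carried over, though its identity is unknown, and purifying first helps greatly.

What I take from this is that a tidy stand-in can't vouch for a step that must work amid a real sample's contents.

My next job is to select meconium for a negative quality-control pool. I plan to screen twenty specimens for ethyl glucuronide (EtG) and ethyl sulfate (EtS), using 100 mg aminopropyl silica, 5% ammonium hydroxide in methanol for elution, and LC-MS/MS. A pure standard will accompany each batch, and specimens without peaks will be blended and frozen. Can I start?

My pure standard is the free adapter, and it will pass. My meconium eluates are the finished ligation, because that eluent lets large interferences through. They probably quench or obscure small peaks, so I could blend weak positives into a pool labelled negative.

Simply adding a column isn't the answer for me, since I already have one. I need it to release things separately. Ammonia in acetonitrile is known to elute EtS while this sorbent keeps both EtG and the interferences, so my first fraction will be 1 mL of 5:95 ammonium hydroxide (25% stock)/acetonitrile. Following that, 1 mL of 1% formic acid in methanol takes away interferences without dislodging EtG. I'll rinse with methanol, dry, and collect EtG in 1 mL of 3% formic acid in methanol. I'll evaporate the fractions apart and pool only specimens negative for both.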